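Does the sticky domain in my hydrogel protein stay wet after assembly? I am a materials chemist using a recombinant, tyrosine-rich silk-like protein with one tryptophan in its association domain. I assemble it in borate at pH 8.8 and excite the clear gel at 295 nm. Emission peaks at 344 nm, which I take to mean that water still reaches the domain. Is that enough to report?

The combination of abundant tyrosine and pH 8.8 is what stands out. The ionized fraction is 1/(1 + 10^(pKa − pH)), giving about 2% at the usual pKa of 10.5 and over 80% wherever the protein lowers it to 8. Tyrosinate is excited at 295 nm and emits at 340-345 nm, so even a dry tryptophan could be hiding under your band. Whether this happens in your material needs testing.

Cast a gel from a version with phenylalanine replacing the tryptophan, keeping protein content, pH and optics the same. If it hardly fluoresces, your interpretation is reasonable.

If it does fluoresce, track its absorbance at 295 nm against pH next to free tyrosine. An early rise supports tyrosinate, though impurities, scattering and structural changes can interfere. Then produce the original protein in a tryptophan auxotroph, adding 7-azatryptophan after washing and about 30 minutes of starvation, before induction. Repeat your measurements at 310 nm excitation, observing near 380 nm, and test access with a quencher. Make sure that unlabelled gel gives no band and that labelled protein assembles normally.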